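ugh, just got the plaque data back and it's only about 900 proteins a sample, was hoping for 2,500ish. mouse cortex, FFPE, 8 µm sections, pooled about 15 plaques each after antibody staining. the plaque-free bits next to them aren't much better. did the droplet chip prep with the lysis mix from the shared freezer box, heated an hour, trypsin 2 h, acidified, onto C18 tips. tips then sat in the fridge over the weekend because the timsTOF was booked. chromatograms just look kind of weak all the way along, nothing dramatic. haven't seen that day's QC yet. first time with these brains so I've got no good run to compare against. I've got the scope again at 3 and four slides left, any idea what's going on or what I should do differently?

My best bet is too little material, possibly with incomplete extraction. Fifteen plaques at 30 to 50 µm across total only about 10,000 to 30,000 µm², and 900 proteins is plausible for that much stained FFPE. Weak neighbouring samples suggest it isn't mainly amyloid insolubility.

Before 3, get that day's QC. If it's also weak, sort out the LC or timsTOF before spending more tissue. If it's fine, the next suspects after input are the shared lysis mix (check its age and detergent content) and the tips. A weekend in the fridge is normally fine, but Evotip-style tips lose recovery if they dry, so check whether there was still liquid in the box.

At the scope, use one slide and save three. Collect one pool of 50 to 60 plaques, or as many as you can, plus duplicate plaque-free pools at your original area and at about 100,000 µm². Record the areas and check that the pieces actually landed, because small cuts easily go astray with static. If the QC is still unknown, you can cut anyway and freeze the pieces dry.

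Make fresh lysis mix. If your drops hang from a Teflon chip, start with 13 µL of plain 25 mM TEAB, since DDM can lower identifications in that format. This varies between labs and may not hold for brain, so cut a few extra small plaque-free pools to compare with and without DDM before committing the plaques. For other chips, use 0.1% DDM in 100 mM TEAB. Heat for 90 minutes at about 90 °C without letting the drops dry, and digest overnight at 37 °C with fresh trypsin/Lys-C. Load the tips near run time, alongside one carrying 5 to 10 ng of standard digest.

If that standard is weak despite a good instrument QC, look at tip loading. If only the large pools improve, you need more area, and if the small ones recover too, it was the old prep or storage. If all the tissue stays weak with a good standard, compare unstained cortex with a known good FFPE block to separate staining losses from heavy fixation before touching the other slides.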